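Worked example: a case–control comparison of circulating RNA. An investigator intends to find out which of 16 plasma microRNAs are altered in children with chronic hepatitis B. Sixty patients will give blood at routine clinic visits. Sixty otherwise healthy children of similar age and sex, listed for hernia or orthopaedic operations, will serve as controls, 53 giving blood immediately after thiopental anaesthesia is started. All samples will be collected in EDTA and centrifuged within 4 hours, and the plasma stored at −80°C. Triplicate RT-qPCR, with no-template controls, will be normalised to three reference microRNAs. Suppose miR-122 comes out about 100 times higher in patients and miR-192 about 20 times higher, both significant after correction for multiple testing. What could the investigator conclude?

Start at the source: miR-122 is almost exclusively hepatic and miR-192 is liver-enriched, and both leave hepatocytes bound to proteins or inside particles. Your controls differ in receiving thiopental, and presumably in fasting, so could their baseline be lowered? To explain your result, induction would have to remove 99% of circulating miR-122 and 95% of miR-192 within minutes. Haemodilution and splenic pooling shift concentrations by tens of percent at most, fasting is also far too weak, and any liver injury would raise control levels. The seven other controls offer a rough check.

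In the tube, both RNAs are fairly well protected for four hours and during frozen storage. Spinning discards cells that contain little of either, while extraction and reverse transcription lose similar fractions in both groups. Residual platelets or haemolysis could add to the references and alter the final ratio, but even a twofold group bias is one cycle against your differences of about 6.6 and 4.3.

You can conclude that both microRNAs are markedly elevated in the plasma of children with chronic hepatitis B, consistent with increased release from the liver. The exact folds are approximate, and the comparison does not establish specificity for hepatitis B over other liver diseases.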